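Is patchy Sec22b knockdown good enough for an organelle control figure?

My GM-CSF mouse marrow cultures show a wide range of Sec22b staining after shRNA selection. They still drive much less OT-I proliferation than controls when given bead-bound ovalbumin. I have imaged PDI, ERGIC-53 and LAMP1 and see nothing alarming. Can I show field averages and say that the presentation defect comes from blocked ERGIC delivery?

Keep the individual cells, because that patchiness gives you a built-in dose series. Use it to examine something your panel leaves out: storage endosomes positive for IRAP and syntaxin 6. Sec22b shRNA can leave very few of them. Cells lacking IRAP have faster-maturing phagosomes and cross-present poorly despite continued ER delivery, so your OT-I result has two possible explanations.

Stain both proteins alongside Sec22b, with GM130 and LAMP1 for comparison. Record ten or more planes without saturation, keeping control and knockdown settings identical. Then plot per-cell means against Sec22b. Be concerned if the dimmest Sec22b cells lose both markers while retaining LAMP1. On sum projections, compare syntaxin 6 signal per area outside versus inside the Golgi to check for redistribution.

If you find depletion, follow LAMP1, Rab7 and ovalbumin on isolated phagosomes, and test delivery separately with calnexin.

This remains a plausible confounder, based on imaging with a single hairpin that may act off target. Check whether resistant Sec22b brings back both the endosomes and the T cell response.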